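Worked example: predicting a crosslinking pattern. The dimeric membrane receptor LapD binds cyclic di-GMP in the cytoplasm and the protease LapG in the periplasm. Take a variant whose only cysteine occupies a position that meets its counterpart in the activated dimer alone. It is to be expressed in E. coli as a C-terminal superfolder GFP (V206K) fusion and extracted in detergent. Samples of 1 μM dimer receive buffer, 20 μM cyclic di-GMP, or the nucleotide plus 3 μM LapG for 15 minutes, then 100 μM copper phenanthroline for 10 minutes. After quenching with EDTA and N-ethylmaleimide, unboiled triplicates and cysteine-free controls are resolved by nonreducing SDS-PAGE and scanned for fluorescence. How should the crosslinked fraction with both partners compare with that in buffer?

The GFP tag deserves a moment's thought, because a tag that dimerized could pull receptors together and mimic activation. However, even ordinary GFP associates only weakly, with a dissociation constant of roughly 100 μM, and V206K disrupts that interface. The tag is also identical in every sample, so it should neither drive the contact nor create a difference between treatments.

The outcome therefore depends on LapD's conformation. In buffer, the receptor is mostly autoinhibited and the engineered cysteines are apart. Cyclic di-GMP and LapG, both in excess over receptor, bind on opposite sides of the membrane-spanning region and together favour the activated state. In detergent, both binding sites are accessible. Copper phenanthroline then joins the neighbouring cysteines, and the quench prevents further disulfide formation. Unboiled GFP remains fluorescent in SDS, so the crosslinked fraction is the upper band's signal divided by the sum of both bands.

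That fraction should be clearly higher with both partners than in buffer. Buffer samples should run mostly as monomer, and cysteine-free controls should lack the induced dimer band.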